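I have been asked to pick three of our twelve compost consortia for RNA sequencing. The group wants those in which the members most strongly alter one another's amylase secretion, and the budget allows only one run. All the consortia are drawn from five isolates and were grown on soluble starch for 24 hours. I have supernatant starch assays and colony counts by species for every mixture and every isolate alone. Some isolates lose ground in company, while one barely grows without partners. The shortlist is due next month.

My ranking depends on what each mixture would produce if only growth changed. I could multiply monoculture activity per cell by the mixture counts, but accumulated enzyme can plateau with density. An isolate that fell fivefold while staying on its plateau would then look induced about fivefold, and the rescued isolate could look repressed. I might spend the whole budget on population shifts, so I need calibration curves first.

I will begin by converting the assays to rates, since fractions of starch degraded do not add. Blending monoculture supernatants will tell me whether rates add after allowing for dilution. If the enzymes cooperate or destroy one another, this calculation is unusable.

The main job is growing all five isolates alone to final densities spanning their monoculture and mixture counts, with identical starting starch and a 24-hour harvest. Even the vigorous ones need this. For the weak isolate, I will try graded doses of partners' spent medium, starting around 1:40 to 1:10. A 30 kDa ultrafilter should remove amylases above 50 kDa, though I must verify that the filtrate is inactive. Different donors must give one curve, or density alone cannot predict output.

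Next I will fit V(n) = un/(K + n) for each isolate, where n is final density, u is the plateau and K is the half-saturation density. I will compare a proportional fit, because evidence for saturation is narrow and our isolates may differ.

Summing the curves at mixture densities gives P, and summing them at monoculture densities gives S. I will check S against the plain sum of measured monoculture activities, which remains my benchmark and may predict just as well.

For observed activity O, I will report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. Those terms can cancel, so ranking on O − S could hide a good candidate. I will shortlist the largest departures from P that clearly exceed their uncertainty, noting that calibration error can also produce them.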